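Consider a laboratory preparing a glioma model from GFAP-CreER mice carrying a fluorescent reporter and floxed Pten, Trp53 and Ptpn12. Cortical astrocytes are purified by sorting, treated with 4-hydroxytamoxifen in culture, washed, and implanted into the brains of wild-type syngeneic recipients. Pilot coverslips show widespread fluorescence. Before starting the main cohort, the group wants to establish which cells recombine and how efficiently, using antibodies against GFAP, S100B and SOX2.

The proposed panel is appropriate. The markers needed for a Cre map depend on which cells carry the driver and encounter the inducer.

When a GFAP-CreER mouse receives systemic tamoxifen, rare skin endothelial cells can recombine, at least in one line. They form no vascular lesions after Pten and Trp53 deletion, but give angiosarcoma in almost every animal if Ptpn12 is also lost. Such experiments call for CD31 staining and a deliberate search of vessels.

Here, induction takes place in a dish of purified cortical astrocytes. The recipients have neither Cre nor floxed alleles, so their skin endothelium cannot undergo the deletion. Ordinary validation is sufficient.

1. Treat cultures with the concentration and schedule intended for the grafts. Keep matched vehicle cultures to measure recombination without inducer.
2. Allow the reporter to accumulate, then fix coverslips at the passage used for implantation.
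3. Stain for GFAP, S100B and SOX2 with a nuclear counterstain. Include controls without primary antibody. Read the markers together, since cultured astrocytes can express SOX2.
4. Choose fields using the nuclear channel. Divide reporter-positive cells by all cells to obtain efficiency, then calculate the share of reporter-positive cells expressing each marker. Repeat with independent preparations.
5. Confirm recombination of all three genes by PCR, because reporter activation does not guarantee deletion at other loci. Check protein loss where reliable antibodies exist.
6. Implant the validated cells and monitor recipients under the usual neurological and welfare endpoints. Examine resulting tumors by histology, glial markers and reporter fluorescence to confirm their identity and graft origin.

The group can proceed with the antibodies it has chosen.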